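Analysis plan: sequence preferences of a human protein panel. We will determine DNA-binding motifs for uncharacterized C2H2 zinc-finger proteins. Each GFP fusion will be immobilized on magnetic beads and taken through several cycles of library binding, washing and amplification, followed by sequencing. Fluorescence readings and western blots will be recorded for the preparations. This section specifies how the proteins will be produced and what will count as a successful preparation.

All proteins will first be synthesized in wheat germ extract. We anticipate motifs for about half, roughly three times the yield from HEK293 lysate and five times that from E. coli-based translation, although lysate is the more natural source. Because these ratios are uncertain, a subset including known binders will be compared across sources in one batch.

Success will mean motif enrichment confirmed by an independent assay or, failing that, a replicate. Fluorescence and blots will only flag failed expression, since unproductive preparations usually look normal. Lysate will be reserved for rescue.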